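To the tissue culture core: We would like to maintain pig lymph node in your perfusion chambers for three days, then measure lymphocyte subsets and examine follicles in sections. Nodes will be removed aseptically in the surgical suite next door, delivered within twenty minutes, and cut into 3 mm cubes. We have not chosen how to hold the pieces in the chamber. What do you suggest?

Deterioration in transit is most people's first concern, but twenty minutes leaves little time for it. We would focus on exposing a mesh packed with mobile cells to continual flow. The framework of such a material stays put while its loose contents can be rinsed away. Your sections could then show thinned follicles, and your subset frequencies would partly reflect which cells leave most readily.

Human tonsils lose lymphocytes in the customary collagen sponges, probably through weak attachment, and have better retention and viability in 0.5% agarose. We suspect that pig nodes will behave similarly, but would check on your first animal.

We propose casting four cubes in 300 µL of that agarose at 40 °C and perfusing the set gel at 1 mL/min in 10 mL of medium, beside a chamber with sponges. Please supply extra pieces for a fresh baseline. On day three we will measure viability and the fraction of all recovered cells still in the tissue, and adopt agarose if those favour it.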